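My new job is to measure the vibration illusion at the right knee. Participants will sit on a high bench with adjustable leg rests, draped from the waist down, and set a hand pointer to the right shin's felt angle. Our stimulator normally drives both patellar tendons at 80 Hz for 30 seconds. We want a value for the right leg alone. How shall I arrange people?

The obvious concern is that they might see the leg, but the drape prevents it. Less obviously, I'd be exciting both members of a pair and attributing the answer to one. Where limbs lie in line, perception probably depends partly on the imbalance between their signals, which equal stimulation evens out.

With the shins side by side, the left quadriceps might therefore make me underestimate the right knee's illusion. That's only a suspicion, borrowed from arms. There, even with a pointer, vibrating the second biceps removes about 2–3° when the forearms are parallel, and very little when the other is rotated outward.

I'll pilot left vibration on and off, with the legs parallel and with the left thigh swung comfortably outward, keeping knee angles unchanged. That's four conditions, each repeated at least three times in random order, with rests until baseline returns. A larger reduction with parallel legs would support my suspicion. Since I can't count on a comfortable 90° turn, I'll leave the left vibrator off for the main measurements unless the pilot shows its influence to be negligible.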